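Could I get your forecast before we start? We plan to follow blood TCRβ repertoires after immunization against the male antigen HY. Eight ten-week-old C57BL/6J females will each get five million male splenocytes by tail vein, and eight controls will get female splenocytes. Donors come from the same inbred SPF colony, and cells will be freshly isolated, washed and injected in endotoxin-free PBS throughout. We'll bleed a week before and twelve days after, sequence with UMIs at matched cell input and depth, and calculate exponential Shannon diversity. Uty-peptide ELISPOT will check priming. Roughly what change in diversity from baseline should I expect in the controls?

Your controls would need something to drive sizeable clonal expansion for their diversity to fall, so the question is what female splenocytes could offer. Within one inbred C57BL/6J colony, donors and recipients share MHC and essentially all minor antigens, and these cells carry no HY. Foreign protein picked up during preparation can make syngeneic cells immunogenic, particularly after exposure to calf serum, but fresh isolation in endotoxin-free PBS throughout removes that route. Some injected cells will die, and their clearance by the spleen and liver should be immunologically quiet.

The inoculum also brings its own receptors. Five million splenocytes contain perhaps one to one and a half million T cells, of which only a fraction will settle among the recipient's tens of millions. They are polyclonal, and an unirradiated host offers no empty niche to encourage proliferation, so they should mostly substitute a few rare sequences for other rare sequences in your sample.

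Time and handling seem similarly weak influences. The bleeds are nineteen days apart, ample for recovery from a modest blood draw and far too short for age-related clonal expansions in young SPF adults. Any redistribution of lymphocytes from restraint and injection should have resolved long before day twelve.

That leaves sampling. Two small bleeds will capture largely different naive clonotypes, so sequence overlap may be low, but exponential Shannon diversity depends on the frequency distribution and ignores which sequences fill it. With so many clones seen only once, the value largely tracks how many T cells you recover, which your matched input, matched depth and UMIs already constrain.

Expect essentially no systematic change in the controls, with a day-twelve to baseline ratio close to one. As a rough judgement, individual mice might move ten to twenty percent in either direction, with the group average within about ten percent of baseline. I am very sure about the absence of a meaningful biological shift, and less sure about the width of that scatter. Start the experiment as designed.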